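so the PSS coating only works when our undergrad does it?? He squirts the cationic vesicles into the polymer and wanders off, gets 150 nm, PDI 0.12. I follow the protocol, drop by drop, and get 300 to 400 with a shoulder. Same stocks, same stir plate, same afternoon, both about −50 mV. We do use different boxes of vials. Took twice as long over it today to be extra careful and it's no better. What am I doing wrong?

You're probably being too careful, so copy his squirt. When the vesicles go in all at once, they all meet excess PSS and get coated at nearly the same time. Drop by drop, fresh cationic vesicles land among ones that are already coated and negative, and the two likely stick together. PSS then covers the clusters, so you both get −50 mV, but you get a shoulder. Seeing no change today doesn't rule out addition rate, because two slow rates can aggregate about equally.

The vials are a less likely cause, but you can test both in an hour or so:

1. Watch him do one, and note the pipette, tip position, stir speed and how long he leaves it. He may be doing something useful without knowing it.

2. Make four samples yourself from the same stocks: fast and dropwise in his vials, and fast and dropwise in yours. Do duplicates if you can spare the material.

3. For the fast ones, have the PSS stirring briskly and deliver all the vesicles in one smooth push, in about a second, straight into the liquid. Keep them off the wall and avoid foam.

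4. Leave all four for the same time, about 20 minutes, and compare size and PDI. Zeta potential won't distinguish them.

If both fast samples come out near 150 nm, it's the addition rate. If the result follows the vials, yours may carry residue or have a shape that stirs badly, so switch to his box. If only fast addition in his vials works, both matter. Should all four still be large, have him make one with your pipette, tips and stir bar to see whether the problem follows the equipment. Halving the vesicle concentration at the same PSS concentration will also make the process more forgiving.

Start fresh, because the aggregated batches are unlikely to come apart. Once it's confirmed, replace "dropwise" in the protocol with an actual volume, addition time and stir speed, or the next careful person will hit the same problem.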